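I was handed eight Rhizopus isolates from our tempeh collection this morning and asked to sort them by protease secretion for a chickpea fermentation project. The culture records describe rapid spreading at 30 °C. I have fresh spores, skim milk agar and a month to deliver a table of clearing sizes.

My first instinct is to incubate and measure straight away. But these molds could cover the agar as fast as they clear it, making the quickest look least productive. An earlier reading might catch too little enzyme. I need to stop growth with cold while the secreted protease keeps diffusing and digesting.

The starting schedule is three days at 30 °C, then seven at 4 °C, protected from drying. It has only limited support, from A. oryzae, so I will pilot it. Rhizopus will probably need a much shorter warm phase to leave free agar.

I will spot about 1,000 spores on replicate, nitrate-free plates of equal depth, then mark and photograph the edges before chilling. Edges must stay put, a known producer must clear beyond its colony, and blank agar must stay opaque. If spreading continues, this approach is out.

Otherwise, every isolate gets the same schedule, and I will tabulate colony diameter C, clearing diameter H, and (H − C)/2. I will check the leaders' supernatants at fermentation pH and temperature.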